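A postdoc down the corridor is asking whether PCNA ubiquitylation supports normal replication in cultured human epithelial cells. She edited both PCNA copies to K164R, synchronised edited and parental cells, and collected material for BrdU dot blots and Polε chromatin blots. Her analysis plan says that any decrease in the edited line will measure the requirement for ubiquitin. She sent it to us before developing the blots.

A decrease would show that the edit impairs replication, but would leave the cause open. In fission yeast the same substitution appears to compromise PCNA itself. Yeast without the ubiquitin ligase Rad18 replicate at almost the usual bulk rate, and those without Rad18 or the SUMO ligase Pli1 retain bound Polε, although K164R lowers both measures. What rad18Δ does cause is delayed late regions, reduced PCNA on DNA and more single-stranded gaps.

Evidence from other laboratories is mixed, and human cells may differ, so she needs to test this directly. She should knock out RAD18 in both parental and edited cells and compare all four lines, distinguishing S-phase entry from progression. A defect counts towards ubiquitylation if both single mutants have it and the combination is no more severe. She must check for residual ubiquitylated PCNA in denaturing lysates, because other ligases may contribute, and consider SUMOylation separately.

Normal dot blots in the knockout would not settle the matter. She should also compare local replication at matched overall progress, and measure late S-phase chromatin PCNA and gaps.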